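A bacterium with a damaging edit in an essential gene can still turn up in sequencing two days later, probably because spare enzyme capacity postpones the harm. Geneticists who count variants early therefore judge too many edits harmless. They must let the population grow until the losses level off.

Microscopists meet something similar when they use a plasmid, a small extra loop of DNA, to make bacterial spores glow. Nearly every spore may retain the plasmid's drug resistance while many stay dark, for unknown reasons. Glowing also requires a protein to be made, assembled and kept attached.

In both cases, passing an undemanding test is mistaken for passing a demanding one.

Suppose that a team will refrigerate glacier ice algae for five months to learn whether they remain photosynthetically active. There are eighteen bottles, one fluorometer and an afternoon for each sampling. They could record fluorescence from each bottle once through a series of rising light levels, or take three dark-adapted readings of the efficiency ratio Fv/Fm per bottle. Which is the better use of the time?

The ratio is the undemanding test, like finding a variant or a resistance marker. It describes the potential of whatever light-converting photosystem II still fluoresces, without requiring electrons to keep flowing. Choosing it risks counting inactive bottles as active, and triplicates would only make that mistake look precise. Unlike the geneticists, the team cannot count on waiting to resolve matters, because the ratio can stay respectable for months.

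Stored ice algae can show about 0.5, just like active field populations, while transporting no detectable electrons. The team should choose the rising series, called a rapid light curve. After at least five minutes of darkness, nine 20-second steps up to roughly 3,500 µmol photons m⁻² s⁻¹ take only three minutes. They should compare transport with its starting value and reserve "active" for bottles where it is measurable. Ratios alone would establish only lingering variable fluorescence.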